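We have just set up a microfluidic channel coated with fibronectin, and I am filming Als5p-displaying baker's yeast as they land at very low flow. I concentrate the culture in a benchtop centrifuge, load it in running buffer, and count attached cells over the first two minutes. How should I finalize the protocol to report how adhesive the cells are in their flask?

Drop the concentration step. Als5p is activated by force, so one spin and gentle resuspension can raise binding by over half before cells reach your channel. Grow them in buffered medium, use that as running buffer, and load the culture slowly, keeping flow and timing fixed. Image more fields if cells are sparse.

If another buffer is essential, first rehearse the exchange with the culture's own medium, and accept it only if attachment matches never-centrifuged cells. The effect's size in a channel is uncertain, so compare spun and unspun cells there.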